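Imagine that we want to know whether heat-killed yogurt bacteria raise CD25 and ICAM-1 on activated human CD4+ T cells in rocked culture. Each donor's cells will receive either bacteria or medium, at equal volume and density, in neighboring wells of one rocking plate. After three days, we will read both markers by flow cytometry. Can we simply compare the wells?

Each reading comes from antibody bound to cells, so it reflects both their culture conditions and their treatment. Rocking can itself lower these markers. Labs differ on that, so you would check matched still plates before blaming lost contact for a gap between rocked and still cultures. Here, though, both groups share one moving plate, and our question concerns rocked culture, where these cells can still respond to bacteria. Go ahead and calculate log2(treated intensity / untreated intensity) for each donor and marker, and report the mean as the bacterial effect under rocking.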